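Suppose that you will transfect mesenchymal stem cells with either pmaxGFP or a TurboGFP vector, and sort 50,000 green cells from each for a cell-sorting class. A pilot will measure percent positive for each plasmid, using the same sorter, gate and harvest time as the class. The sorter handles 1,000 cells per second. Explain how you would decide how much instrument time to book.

Model answer: These percentages depend partly on signal strength, and a score with a second contributor misleads when credited wholly to the first. For example, scores for excitatory links between neurons also reward one cell predicting another's silence, promoting unconnected pairs. Likewise, TurboGFP gives fewer detectable positives than pmaxGFP's brighter reporter, so an unmatched comparison flatters the kit backbone.

That may well happen here, but sorting time depends on how many cells cross the gate, whatever the reason. The pilot measures exactly that. Use each positive fraction, f, as it stands: the sort needs at least 50/f seconds. Add the two times, and allow for setup, sorting losses and daily variation.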